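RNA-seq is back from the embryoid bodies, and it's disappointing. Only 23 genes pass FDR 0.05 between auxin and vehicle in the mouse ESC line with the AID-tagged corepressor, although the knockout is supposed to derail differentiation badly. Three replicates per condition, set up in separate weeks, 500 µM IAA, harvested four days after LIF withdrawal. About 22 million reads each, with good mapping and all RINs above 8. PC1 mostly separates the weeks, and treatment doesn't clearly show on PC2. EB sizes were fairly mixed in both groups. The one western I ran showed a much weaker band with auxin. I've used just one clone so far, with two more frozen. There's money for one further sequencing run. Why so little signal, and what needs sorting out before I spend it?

Most likely, variation between weeks and EBs is masking an effect weakened by incomplete depletion. I'd work through these before sequencing:

- Reanalyse first. Fit week plus treatment in DESeq2 if you haven't, since pairing could recover many genes. Check whether known knockout targets shift together, and whether vehicle EBs actually differentiated.
- Measure depletion. A weak band may be enough protein to function. Blot at 0, 6, 24 and 96 hours against a dilution series of parental lysate. If protein persists or returns, check TIR1 expression and replace IAA daily, protected from light.
- Look for leakiness on that blot. If untreated cells are already depleted, your control is a partial knockout. Either depletion problem may justify switching to OsTIR1(F74G) with 1 µM 5-Ph-IAA.
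- Start auxin 12 to 24 hours before LIF withdrawal, if you don't already. Even fast degradation can miss an early fate decision when it begins with the cue. Your corepressor may not act that early, so compare both starts by qPCR, checking that pretreated cells have lost it but retain OCT4 and NANOG at withdrawal.
- Standardise the EBs. Size affects lineage choice, so aggregate about 1,000 cells per low-attachment U-bottom well.
- Check clone and harvest time. Thaw both spare clones and run qPCR for known targets and lineage markers on days 2, 4 and 6, as day 4 may precede the phenotype.

Sequence only once qPCR shows a reproducible difference. I'd use two or three clones, each with three paired replicates, plus untagged cells with and without auxin. Your depth is fine. If early, thorough depletion still does nothing, compare a knockout directly, since its phenotype may require prolonged loss.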